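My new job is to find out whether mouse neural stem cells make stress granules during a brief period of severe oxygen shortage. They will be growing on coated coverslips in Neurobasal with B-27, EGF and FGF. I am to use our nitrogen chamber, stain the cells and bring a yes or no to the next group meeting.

Most people would put the cultures straight into the chamber in their growth medium. I can trust a clear yes from that, but a no would be ambiguous. Human U3024 and U251 glioblastoma cells make granules within one to two hours below 1% oxygen in pyruvate-free DMEM, yet Neurobasal may prevent the response. Whether this carries over to mouse stem cells is unproven, so their conditions are my starting point.

If growth medium gives few granules, I'll repeat in serum-free, high-glucose DMEM containing glutamine but no pyruvate. I'll try switching an hour beforehand, with identically switched normoxic coverslips to reveal whether the change itself stresses these cells. Then I'll take off half the liquid, flush with nitrogen for ten minutes, and run separate one-hour and two-hour exposures, reflushing the longer one midway.

Fixative must go on as soon as the lid lifts, since U251 granules disappear after 15–30 minutes in air. I'll count cells whose cytoplasmic foci contain both TIAR and G3BP2.

I won't report a no until I have done the DMEM repeat.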